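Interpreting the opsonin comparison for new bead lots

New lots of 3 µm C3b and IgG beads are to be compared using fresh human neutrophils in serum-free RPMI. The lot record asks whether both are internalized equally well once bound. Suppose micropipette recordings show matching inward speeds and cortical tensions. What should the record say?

1. Measure internalization in suspension before recording equivalence. Mechanics can match while a larger share of bound C3b beads goes uningested.
2. Use fluorescent oligonucleotide-labeled beads with matched opsonin densities, so that amount is not mistaken for opsonin identity.
3. After incubation, chill and halve each sample. Add complementary quencher to one half to silence external beads, and buffer to the other to preserve total signal.
4. Run cytometry and divide quenched by total mean cell fluorescence, subtracting background first. This estimates the share inside.
5. Enter those ratios, paired by donor, as efficiency, and file the pipette values under mechanics.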